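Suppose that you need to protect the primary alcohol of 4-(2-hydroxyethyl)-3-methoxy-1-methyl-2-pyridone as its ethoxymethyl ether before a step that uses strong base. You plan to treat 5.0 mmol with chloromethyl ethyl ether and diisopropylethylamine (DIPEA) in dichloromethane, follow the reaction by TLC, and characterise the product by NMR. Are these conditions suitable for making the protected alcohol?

Yes. The choice of conditions for a pyridone depends first on whether its ring nitrogen is available. A 2-pyridone with an N–H can be alkylated on either nitrogen or oxygen, and familiar conditions can give the wrong isomer. With chloromethyl ethyl ether, 4-formyl-3,6-dimethoxy-2-pyridone reacts only on nitrogen using silver carbonate in benzene, and mainly on nitrogen using DIPEA in dichloromethane. That compound calls for DIPEA in DMF.

The present substrate already has a methyl group on nitrogen. There is no N–H to replace, so the nitrogen cannot compete, and the job is an ordinary protection of a primary alcohol. Changing to DMF would bring no gain in selectivity and would leave a high-boiling solvent to remove.

1. Set up dry glassware under nitrogen in a fume hood. Chloromethyl ethyl ether must be handled as a volatile carcinogen.
2. Dissolve the alcohol (5.0 mmol) in about 17 mL of dry dichloromethane, add DIPEA (10 mmol), and cool the flask in ice.
3. Add chloromethyl ethyl ether (7.5 mmol) dropwise.
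4. Let the mixture warm to room temperature and stir until TLC shows that the alcohol is consumed, leaving it overnight if necessary.
5. Add saturated aqueous sodium bicarbonate and stir well, with the flask vented, to hydrolyse the excess reagent.
6. Separate the layers and extract the aqueous phase with more dichloromethane. Dry the combined extracts, concentrate them, and purify the residue on silica.
7. Record the NMR spectra. The new acetal carbon should appear in the mid-90s ppm, and the N-methyl signal should remain.

Carry out the protection with DIPEA in dichloromethane as planned, and take the purified ether into the next step.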